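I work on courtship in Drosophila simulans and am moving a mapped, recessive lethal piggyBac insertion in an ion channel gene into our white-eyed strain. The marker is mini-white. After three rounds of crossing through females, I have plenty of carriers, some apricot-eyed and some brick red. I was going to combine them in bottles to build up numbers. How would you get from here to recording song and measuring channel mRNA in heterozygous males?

Keep the apricot and brick-red flies apart, and genotype both before expanding anything. If the difference holds at the same age and sex, two insertions may be separating. Combining them would give a mixed line, and the channel allele could well be the apricot one. Each could be homozygous lethal, so that test cannot decide.

Mate single virgins of each shade to white-eyed males. Once larvae appear, test the mothers with three PCRs: transposon to channel gene, transposon alone, and a genomic control. Include both parental strains. Advance families with the junction band until they yield just one pigmented shade, then confirm the band again.

Record song and measure mRNA against white-eyed brothers, remembering that white itself affects courtship. Retain any family with only the other insertion as a further control. Its channel mRNA might even be elevated, whereas the real allele might lower it by just a quarter.

This caution rests on a single melanogaster stock, so let your PCR decide. Only mapping or a copy-number assay can exclude a tightly linked or similar-looking extra copy.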